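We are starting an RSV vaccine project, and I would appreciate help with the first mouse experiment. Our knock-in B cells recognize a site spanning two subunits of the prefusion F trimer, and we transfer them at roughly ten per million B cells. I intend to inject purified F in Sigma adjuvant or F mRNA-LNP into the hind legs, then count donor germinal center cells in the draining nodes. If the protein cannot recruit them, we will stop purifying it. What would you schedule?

Base that decision on a pilot that includes intraperitoneal protein with a spleen readout. In this adjuvant, an HIV Env apex trimer can look inert intramuscularly yet prime rare cells intraperitoneally. Loss of trimer structure is an untested explanation, and your epitope also needs an assembled trimer. Whether F behaves similarly is unknown, so try both routes.

The day after transfer, start three groups. The first gets 10 μg of F intraperitoneally, prepared in 100 μL of PBS plus 100 μL of adjuvant and mixed for 25 minutes or longer. The second gets 10 μg of mRNA-LNP in the thighs. The third, your route control, gets the same protein dose intramuscularly within approved volumes.

On day 13, take spleens from the first group and inguinal nodes from the others. Measure the donor share of germinal center B cells, checking specificity with F and epitope-knockout probes.

If only intraperitoneal protein works, F can prime and its delivery needs attention. If neither route works, check epitope-specific IgG and an intraperitoneal control at about 100 precursors per million before abandoning it.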